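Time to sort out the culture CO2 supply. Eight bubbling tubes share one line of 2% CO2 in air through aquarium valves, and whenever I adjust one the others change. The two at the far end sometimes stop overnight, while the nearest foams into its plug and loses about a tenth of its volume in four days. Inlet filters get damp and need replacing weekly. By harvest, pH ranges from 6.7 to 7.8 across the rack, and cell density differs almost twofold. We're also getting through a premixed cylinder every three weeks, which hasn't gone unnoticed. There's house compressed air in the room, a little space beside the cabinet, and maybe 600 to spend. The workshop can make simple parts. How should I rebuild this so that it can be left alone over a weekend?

I'd blend pure CO2 into house air and give each tube a fixed capillary restrictor. At present, small differences in back pressure decide where the gas goes. With most of the pressure drop across matched restrictors, the tubes stop competing, which should narrow the pH and density spread.

Pass the air through a coalescing filter, activated carbon and a regulator at about 0.3 bar. Add CO2 at a higher pressure through a two-stage regulator, fine needle valve and check valve. For 50 mL/min per tube, you need 400 mL/min in total, including 8 mL/min CO2. A 6 kg cylinder should then last over six months. Allow roughly 250 for the cylinder and aquarium CO2 hardware, 130 for air preparation and 170 for a flowmeter, capillary and fittings.

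Have the workshop make an eight-port manifold. Start with 20 cm of 0.25 mm bore capillary per outlet and trim to match flows, measured into an inverted, water-filled measuring cylinder. Individual valved rotameters are better if you need different flows, but cost more. Leave unused outlets venting, since closing one enriches the mix for the rest.

After each restrictor, fit a small sterile water bubbler, an empty trap and a 0.2 µm hydrophobic PTFE filter above the culture. This cuts evaporation and keeps the bottles off manifold pressure. Keep the bubblers slightly cooler than the cabinet and the filters inside it, so they stay dry. Foaming should ease with even flow; if it persists, lower the flow or leave more headspace.

Secure the cylinder, leak-test with soapy water and have the room assessed for a CO2 alarm. Fit a normally closed CO2 solenoid on an air pressure switch, so an air failure can't feed the cultures pure CO2.

Finally, check the blend with a borrowed meter and run weighed tubes of medium from Friday to Monday. Aim for flows within 10% and pH within 0.1 to 0.2. If house air drops at weekends, substitute a continuous-duty diaphragm pump rated for that pressure.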